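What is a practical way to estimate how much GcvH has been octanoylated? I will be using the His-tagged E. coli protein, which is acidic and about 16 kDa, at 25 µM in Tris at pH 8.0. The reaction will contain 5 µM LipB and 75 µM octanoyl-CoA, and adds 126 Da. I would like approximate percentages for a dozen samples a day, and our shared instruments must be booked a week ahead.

Best answer: Before shortlisting methods by the size of the mass change, ask whether your protein obeys the usual relation between size and mobility. That relation relies on proteins being coated with SDS in roughly equal proportion to their length. Small acidic ones bind the detergent poorly and can depart from it considerably.

GcvH is such a protein, so the argument that 126 Da is too little to see is unsafe, and accepting it would leave you queuing for instruments. This doesn't tell you which way a band will move, which has to be learned by experiment.

For your protein the answer is known: the octanoylated form runs below the apo form on 12% SDS-PAGE, and is better resolved than on a 12% native gel. Altered detergent binding, charge or conformation might be responsible, but none is proven.

Quench aliquots straight into SDS loading buffer, to 1× final. Tune the load and run time on apo protein mixed with a two-hour endpoint sample, and assign bands from apo and no-enzyme controls, since the ladder can mislead. The shift is established only qualitatively, so calibrate densitometry with known mixtures. Then, ignoring LipB, take the fraction modified in each lane as lower / (upper + lower).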